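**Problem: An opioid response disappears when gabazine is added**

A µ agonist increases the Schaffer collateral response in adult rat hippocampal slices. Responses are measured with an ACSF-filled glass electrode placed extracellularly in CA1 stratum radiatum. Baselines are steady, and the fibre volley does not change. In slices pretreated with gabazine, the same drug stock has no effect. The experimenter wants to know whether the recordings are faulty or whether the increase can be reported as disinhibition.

The electrode is outside the cells, so their contents are undisturbed. Disinhibition is the appropriate reading.

A similar null result can mislead in whole-cell recordings. There, dialysis removes the polyamines that restrain calcium-permeable AMPA receptors, enlarging EPSCs even at −70 mV. This can conceal the enhancement by δ agonists or tianeptine, which survives GABA-A blockade and apparently reflects relief of polyamine block. Those experiments need 100 µM spermine in the pipette. Field recordings retain native polyamines, so there is nothing to replace.

**Action:** Keep your solutions and finish the ordinary controls.

1. Interleave slices with and without gabazine, using the same agonist concentration and exposure time.
2. Set a submaximal stimulus after gabazine has equilibrated. Confirm that a stronger stimulus still gives a larger response, so that a ceiling cannot explain the null.
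3. Collect a stable baseline, watching the fibre volley and checking that epileptiform activity does not contaminate the measurement.
4. Apply the agonist, and divide each slice's response by its own baseline. Run vehicle slices over the same period.
5. Compare the drug effect directly between the two conditions, giving a confidence interval and accounting for slices from the same animal.
6. Confirm that a µ antagonist prevents the increase when inhibition is intact.

**Interpretation:** If these controls hold, report that enhancement requires GABA-A transmission, consistent with disinhibition. Fentanyl and morphine can behave this way in CA1 with polyamines intact. Direct enhancement has a mixed record across laboratories, particularly for µ agonists, so confine the conclusion to this drug and preparation. Check any new agonist with and without gabazine in the same way.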